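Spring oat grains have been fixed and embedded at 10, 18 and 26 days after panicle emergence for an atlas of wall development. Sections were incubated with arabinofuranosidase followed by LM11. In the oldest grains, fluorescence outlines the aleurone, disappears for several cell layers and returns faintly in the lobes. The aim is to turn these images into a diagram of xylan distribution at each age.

Build the diagram from sections swollen in urea and treated with alkali. The reason follows from how a wall becomes fluorescent.

As a rough model, signal above background in region r is

S(r) = k × X(r) × A(r),

where X is the xylan present, A is the fraction accessible to antibody, and k covers detection and imaging. S follows the pattern of X only if A is similar everywhere. A dark wall can mean that either term is near zero.

Arabinofuranosidase raises A where arabinose is the obstacle. Wherever another barrier remains, A stays low, however bright the neighboring tissue becomes. This happens in the three to four layers below differentiated oat aleurone. NaOH exposes their xylan, probably by hydrolyzing acetyl esters. The procedure follows from these terms.

1. To open the walls, apply 2 M urea for 30 minutes, then rinse thoroughly in PBS.
2. To raise A, apply NaOH, beginning at 0.1 M for 30–60 minutes at room temperature. Test other doses and times, and take the mildest on the signal plateau that preserves attached, undamaged sections.
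3. To compare access at nearly constant X, give adjacent sections arabinofuranosidase or buffer. Lichenase additionally tests obstruction by mixed-linkage glucan.
4. To keep k constant, wash all slides to neutrality, block with 1% BSA in PBS for 30 minutes, and incubate in LM11 for at least one hour at room temperature and overnight at 4 °C. Use the same secondary and microscope settings throughout.
5. To confirm that S depends on X, verify that xylanase and antibody preincubation with wheat arabinoxylan each erase the unmasked signal.
6. Because A changes during development, repeat the regional comparison at all three ages.

A plateau does not establish that A equals one, so brightness cannot quantify xylan. The support is qualitative imaging, and alkali has effects besides deacetylation. Check persistently dark regions by chemical analysis before calling them empty.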